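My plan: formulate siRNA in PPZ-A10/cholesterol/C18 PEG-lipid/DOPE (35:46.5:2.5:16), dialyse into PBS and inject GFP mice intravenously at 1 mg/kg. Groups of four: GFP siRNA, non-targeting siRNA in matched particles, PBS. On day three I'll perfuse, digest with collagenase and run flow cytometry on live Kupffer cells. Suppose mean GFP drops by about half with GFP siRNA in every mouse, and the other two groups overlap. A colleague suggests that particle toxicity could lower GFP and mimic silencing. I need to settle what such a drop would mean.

Let's ask what else could dim these cells. The ionizable lipid could stress or activate them, cholesterol and DOPE add a lipid load, and the PEG-lipid affects uptake. But the non-targeting particles carry all of those, along with any ethanol or endotoxin surviving dialysis. Toxicity big enough to halve GFP should pull that group down too, and we see it overlapping PBS.

Could the GFP sequence itself be inflammatory or toxic? That is possible, especially with unmodified RNA, but it would have to halve a long-lived protein within three days in cells that remain viable, or replace many of them with dimmer recruits. We would expect altered yields, scatter or macrophage markers, which we can see in the same run. It is much less likely than ordinary RNA interference.

Then we have handling. Perfusion and collagenase can damage cells and let GFP leak, but all groups share those steps and we gate out permeable cells. Kupffer cell autofluorescence adds a floor, which would tend to understate knockdown.

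So we would read the drop as sequence-specific GFP silencing, showing functional siRNA delivery to Kupffer cells, with about 50% less signal at 1 mg/kg on day three. The matched control answers your colleague's concern.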